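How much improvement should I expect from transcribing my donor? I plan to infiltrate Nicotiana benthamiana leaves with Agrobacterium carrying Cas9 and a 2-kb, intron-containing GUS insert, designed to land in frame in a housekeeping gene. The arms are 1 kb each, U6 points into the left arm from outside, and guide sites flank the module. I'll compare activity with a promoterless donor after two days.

Best answer: People often worry about GUS made by the bacteria themselves, but your intron prevents that.

I would look instead at the fact that the added element appears in only one position, facing one way. A comparison like that measures the arrangement along with the element, so its result can badly understate what the element can do.

Your left-end U6 may well give no improvement at all, and you could then write off donor promoters and go back to a basic donor that yields few or no stable lines.

The benefit can depend on the end you choose. U6 at the right end can give around four times the promoterless signal where the left-end version gives no gain, and 2 kb is not too long for it. This is an observation from one locus, with no established mechanism, so I can't promise the same ranking at yours.

Make one more donor, with U6 beyond the right arm and pointing back through GUS. Run it beside the other two with the same Cas9 and guides, at least three separate times, and express each activity relative to the promoterless control before choosing.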